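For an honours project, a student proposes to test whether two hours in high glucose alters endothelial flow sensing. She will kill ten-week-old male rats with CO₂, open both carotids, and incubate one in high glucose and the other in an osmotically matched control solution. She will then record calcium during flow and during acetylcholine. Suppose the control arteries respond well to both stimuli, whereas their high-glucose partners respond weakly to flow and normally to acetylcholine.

**1. When does tissue collection itself produce a weak flow response alongside a good acetylcholine response?**

It does so when rats are killed with the pentobarbital product Pentoject. Their excised carotids lose almost all flow-evoked endothelial calcium signalling, although most cells go on responding to applied acetylcholine. The tissue thus passes the usual viability test with its flow response suppressed.

**2. Could that account for the pattern supposed here?**

It could not. These rats are killed with CO₂, after which the flow response is normal. Whether the inhibitor in Pentoject is an excipient or pentobarbital itself makes no difference, since neither enters these animals. The responsive control artery from each rat also shows that the tissue starts out able to sense flow.

**3. How should she analyse and interpret the recordings?**

She should use the usual paired comparison, with the rat as the experimental unit. She can keep her protocol as proposed and read this pattern as high glucose weakening the calcium response to flow while leaving the response to acetylcholine intact.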